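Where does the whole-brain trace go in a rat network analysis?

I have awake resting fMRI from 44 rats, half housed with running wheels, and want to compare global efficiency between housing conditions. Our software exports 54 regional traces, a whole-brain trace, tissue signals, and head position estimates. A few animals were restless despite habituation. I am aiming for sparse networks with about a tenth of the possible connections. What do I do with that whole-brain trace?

Most people would append it as column 55 and run graphical lasso, reasoning that partial correlation controls for every other column. Unfortunately, you should expect efficiency to depend on motion just as much afterward, whether the trace averages voxels or regions. Regressing it out beforehand does reduce the dependence. The reason is unsettled, though the penalty may shrink the added node's edges so much that it accounts for very little.

Your density makes this matter. Graphical lasso by itself shows motion effects from about 5% to 25%, and they fade only as graphs get denser. Here is what I would do.

1. Clean the traces of drift, white matter, cerebrospinal fluid, and 24 motion regressors: six head parameters, six lagged copies, and all their squares. Even with censoring, this leaves some artifact.

2. Fit region = a + b·(whole-brain trace) + residual, separately for each region and rat. **Run graphical lasso on the 54 residuals.**

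3. Run it on the traces from step 1 too, because global regression can distort differences between groups.

4. Choose penalties rat by rat to hit a common grid of densities from roughly 2% to 50%. Matching makes graphs comparable but does not remove motion effects.

5. Plot the correlation between efficiency and mean framewise displacement against density for both pipelines. Test the gap with a paired bootstrap over rats.

6. Model efficiency ~ housing + mean displacement + mean connectivity, where connectivity is the rat's average correlation over all region pairs. If runners struggle more or less than controls, this can also remove a true housing effect.

This rests on limited human evidence, so the density range may shift in rats. If you are curious about column 55, try it and inspect whether it acquires edges and whether any regional edges change.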